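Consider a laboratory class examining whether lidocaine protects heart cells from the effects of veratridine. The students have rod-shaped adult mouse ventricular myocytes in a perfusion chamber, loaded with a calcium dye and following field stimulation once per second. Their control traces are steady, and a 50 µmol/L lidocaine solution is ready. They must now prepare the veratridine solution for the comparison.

Calcium transients appear between stimuli when sodium, accumulating over successive beats, drives calcium loading through sodium/calcium exchange. A few modified channels suffice, so concentrations taken from voltage clamp may be a hundredfold excessive or more and cause irreversible overload. Prepare about 20 nmol/L veratridine and expect unpaced transients within minutes. Because this starting point is only narrowly tested, verify it by counting those transients in continuous recordings. Raise the concentration slightly if none occur, and reduce it if hypercontracture begins. Introduce lidocaine once events persist at a dose the cells can survive throughout.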